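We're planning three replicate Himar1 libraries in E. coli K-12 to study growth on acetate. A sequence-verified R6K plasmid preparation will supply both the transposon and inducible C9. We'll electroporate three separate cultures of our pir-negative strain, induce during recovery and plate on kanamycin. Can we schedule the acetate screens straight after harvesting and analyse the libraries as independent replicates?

The usual concern is that replicates share sibling mutants, but separate electroporations take care of that. What caught my eye was a powerful enzyme sitting beside its substrate, held back only by an inducible switch. Such switches let a little activity through, and if a strain must maintain the construct for generations, small losses snowball. This probably underlies the disappearance of C9 transformants in Chlamydia, where the less active E137K with promoter and riboswitch control is the better starting point.

That problem requires a donor that has to persist. An R6K origin cannot replicate without the Pir protein, which your recipients lack, so yours is a suicide vector. There is no carrier line to expand, and high activity helps during the short time the DNA is present.

Stay with C9, start the screens after harvesting, and treat each library as one replicate.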